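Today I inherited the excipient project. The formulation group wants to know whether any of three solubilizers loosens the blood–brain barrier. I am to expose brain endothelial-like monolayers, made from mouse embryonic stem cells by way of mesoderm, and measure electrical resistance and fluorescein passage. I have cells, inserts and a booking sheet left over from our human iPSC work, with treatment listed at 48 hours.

I can only detect loosening in a layer that has already sealed. At 48 hours these mouse cells will still be leaky, and their continuing rise in resistance could mask damage. They need roughly a week, so I'll book treatment for day 7.

I'll coat with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), since laminin-511 supports a much weaker barrier, and seed 1 × 10⁶ cells/cm². They will get fresh medium containing 10 µM retinoic acid every day, with astrocyte-conditioned medium in the mix underneath.

Before each feed I'll record (resistance − blank) × area. A poor reading on day 3 won't worry me. Once the curve flattens, probably at a few hundred Ω·cm² between days 5 and 10, I'll add the solubilizers alongside vehicle controls, finishing within that window.

The usual 300 Ω·cm² cutoff comes from antibody work, so I must check that untreated inserts also restrict fluorescein, with a filter-corrected permeability around 2 × 10⁻⁵ cm/min. The timing is known from only one line, so my own curve decides the date.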